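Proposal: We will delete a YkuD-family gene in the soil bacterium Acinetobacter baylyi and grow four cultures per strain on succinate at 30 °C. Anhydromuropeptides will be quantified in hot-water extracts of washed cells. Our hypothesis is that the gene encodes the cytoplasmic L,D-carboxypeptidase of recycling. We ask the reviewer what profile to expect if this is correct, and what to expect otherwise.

Review: The proposed readout lies downstream of two processes, the building of a material and the processing of its debris. Debris resembles whatever it fell from, so rival hypotheses about those processes can predict the same result.

If the authors are right, I expect more anhydro-tetrapeptide and less anhydro-tripeptide. If the gene encodes a periplasmic L,D-transpeptidase, I suspect they will see that too, because the wall would have fewer tripeptide stems to shed. This happens in A. baumannii, although redundant enzymes could alter the pattern in A. baylyi. The hypothesis could thus appear confirmed while being wrong about both reaction and compartment.

The proposal needs predictions that differ. Under the carboxypeptidase hypothesis, UDP-MurNAc-tetrapeptide should accumulate while the pentapeptide precursor falls, provided this species' Mpl ligase accepts tetrapeptides. Under the alternative, muramidase-digested sacculi should lose 3-3 cross-links and tripeptide stems. Please include both measurements, and repeat the comparison with ampG deleted in both strains, sampling medium as well as cells. Blocking import should erase an anhydro-tetrapeptide difference that arises in the cytoplasm and preserve one that arises earlier. Some residual tripeptide would not refute the authors' hypothesis, since the wall can still supply it.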